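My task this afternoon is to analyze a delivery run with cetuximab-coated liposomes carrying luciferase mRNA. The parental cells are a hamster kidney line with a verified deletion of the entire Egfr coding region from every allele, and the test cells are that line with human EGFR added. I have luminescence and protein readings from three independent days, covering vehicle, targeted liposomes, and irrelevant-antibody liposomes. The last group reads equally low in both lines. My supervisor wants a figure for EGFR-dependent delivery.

Parental cells give a fair background when they offer the targeting antibody no receptor and take up particles nonspecifically to the same degree as the engineered cells. The first condition can fail when the host makes its own version of the receptor. Cetuximab misses mouse EGFR but probably recognizes hamster EGFR, although the evidence is limited. With ordinary hamster cells, I would therefore compete with free antibody in both lines and take each line's blocked signal as its background.

Our parental cells have no Egfr coding sequence, so there is no hamster EGFR to bind. The engineered cells share that deletion. The second condition is also covered, since the irrelevant-antibody liposomes behave alike in the two lines. I can use the usual parental subtraction on the data I already have.

1. I will divide each well's luminescence by its protein content, so that differences in cell mass do not pass for differences in delivery.
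2. For each day, I will subtract each line's mean vehicle value from its mean targeted-liposome value. I will call the engineered result E and the parental result P.
3. I will calculate EGFR-dependent delivery as E − P and the dependent fraction as (E − P)/E. The subtraction estimates the gain from adding human EGFR, which here is the only EGFR present.
4. I will plot the three daily estimates with their mean and standard deviation, treating days as the independent replicates.
5. I will show the irrelevant-antibody readings alongside them, so that readers can see that nonspecific uptake is comparable.

The legend will state the parental genotype and describe P as EGFR-independent background. This question needs no further plates, and I can send the figure today.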